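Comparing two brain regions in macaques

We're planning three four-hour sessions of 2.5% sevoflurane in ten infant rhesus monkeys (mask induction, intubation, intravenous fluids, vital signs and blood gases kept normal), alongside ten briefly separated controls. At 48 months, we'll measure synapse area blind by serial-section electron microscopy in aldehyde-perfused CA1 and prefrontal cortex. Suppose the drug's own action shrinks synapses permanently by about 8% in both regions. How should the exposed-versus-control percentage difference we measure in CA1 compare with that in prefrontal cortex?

Serial-section measurement of synapses was worked out largely in perfused rodent hippocampus and cortex. It relies on prompt fixation, recognisable postsynaptic densities, and synapses large enough to span several sections. Perfused macaque CA1 and prefrontal cortex have all of these properties. The two regions may differ in baseline synapse size and in how much they shrink during processing, but you are comparing each with the same region in controls, so a proportional factor cancels. To distort your comparison, processing would have to shrink exposed tissue by several percent more in area than control tissue, and do so in one region particularly. There is little reason to expect that nearly four years after exposure.

I also considered whether four hours of anaesthesia could add injury through hypoxia, carbon dioxide retention or hypotension. That would matter because CA1 is especially vulnerable to hypoxic and ischaemic damage, and could then show a different deficit from prefrontal cortex. But lasting selective injury generally takes a substantial or sustained disturbance, and your animals are intubated and given fluids, with vital signs and blood gases kept normal. A brief fluctuation during mask induction is unlikely to leave anything comparable to an 8% change at 48 months.

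Finally, the smallest synapses are the easiest to miss, so shrinkage could push some below detection and slightly blunt the effect in whichever region has smaller ones. However, an 8% loss of area is only about 4% in diameter. With typical synapses a few hundred nanometres across and sections roughly 50 to 70 nanometres thick, very few would drop out.

You should therefore expect about the same percentage difference in both regions, with synapse area roughly 8% lower in exposed animals than in controls. The absolute reductions may differ with baseline size, and the two estimates will scatter, but neither region should show a systematically larger percentage effect.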